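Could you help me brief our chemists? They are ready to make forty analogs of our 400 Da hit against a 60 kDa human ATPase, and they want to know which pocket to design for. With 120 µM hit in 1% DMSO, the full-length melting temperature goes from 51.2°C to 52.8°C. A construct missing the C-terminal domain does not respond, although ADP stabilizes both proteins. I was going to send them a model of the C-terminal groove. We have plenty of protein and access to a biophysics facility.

Hold the model until you know whether a detergent does the same thing and whether your hit saturates. A greasy domain can collect molecules weakly, producing a small stabilization that leaves when the domain does. Optimizing that signal could just give you greasier analogs.

First, repeat the melts in replicate with each construct at about 7.5 µM, in the same buffer with 1% DMSO. Include vehicle, hit, ADP, and the detergent CHAPS at 120 µM, which matches your hit and is far too dilute to form micelles. Add wells containing hit plus saturating ADP. An increase over ADP alone points outside the nucleotide pocket, though it could still be nonspecific.

Next, subtract the matched reference from each melting temperature and compare hit with CHAPS, construct by construct, against the replicate scatter. If they track together, your melts cannot establish a pocket, although that does not prove they act alike. Experience varies among labs, and detergents can push melting down as well as up. See which way and how far your ATPase moves, and do not borrow a cutoff.

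Then, whatever the melts show, book surface plasmon resonance. Inject twofold dilutions from about 200 µM if the hit stays dissolved, using ADP as the positive control. Fit response against concentration C with R = Rmax × C/(Kd + C). If you immobilize 6,000 response units, one site allows at most 6,000 × 400/60,000 = 40 units. A response climbing past that without leveling off suggests nonspecific binding.

Follow with isothermal titration calorimetry for stoichiometry, correcting for dilution heats. Flat, small heats cannot exclude weak binding, because you only get a sigmoid with protein well above Kd.

Finally, direct the chemists to that domain only if saturation, stoichiometry, and the truncation all support it. If the hit resembles CHAPS and never plateaus, tell them the interaction depends on the domain but shows no evidence of a specific site at these concentrations.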